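In the haploid red alga *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1 carrying a CAT–HSVtk marker, ganciclovir only slightly slows growth, even at 2 mg/mL. This marker fuses a chloramphenicol resistance enzyme (CAT) to herpes simplex virus thymidine kinase (HSVtk), which makes certain drugs toxic. To recycle it, you flank it with direct repeats, let recombination remove it, and kill the cells that retain it. Ganciclovir, the usual drug for that job, leaves those cells growing.

Why it fails is unknown. The host, the construct or the culture conditions could be responsible.

For these cells, use 5-fluoro-2′-deoxyuridine (5-FdU) instead. At 10 µg/mL, it kills most marker-bearing cells within 7 days while wild type survives. HSVtk likely converts it into an inhibitor of thymidylate synthase, an enzyme needed to make DNA.

1. Inoculate cells at an optical density (OD750) of 0.2 into 1 mL of chloramphenicol-free MA medium, pH 2.0, containing 10 µg/mL 5-FdU, in a 24-well plate.
2. Incubate without shaking at 42 °C in 2% CO₂ under continuous light (30 µmol photons m⁻² s⁻¹).
3. Keep the culture even if it looks dead. Marker-free cells grow out at about 3 weeks.
4. Isolate clones and confirm marker loss by PCR, since survival alone does not prove it.

In the related alga *Cyanidioschyzon merolae* 10D carrying unfused HSVtk, 20 µg/mL 5-FdU for 3 weeks is a workable recipe, though it is not known to be better than ganciclovir. In *Galdieria partita*, ganciclovir works with the established HSVtk and blasticidin resistance construct, so keep using it under the established conditions.

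Whether ganciclovir works in other *Cyanidiococcus* strains, *Cyanidioschyzon* or *Cyanidium* isn't established. The same goes for unfused HSVtk in *Cyanidiococcus* and for a new fusion or medium in *Galdieria*. Before starting an untried combination, grow wild type and your marker strain for 7 days in a 24-well plate. Use the medium and temperature you plan to select in, chosen to suit that alga. Give each strain no drug, a ganciclovir series up to 2 mg/mL, and a separate 5-FdU series including 10 and 20 µg/mL.

Look for a dose that kills the marker strain and spares wild type. If ganciclovir gives one, keep using ganciclovir. If neither drug does, check HSVtk sequence and expression, and widen the dose range. If only 5-FdU does, use that dose, allow 3 weeks, and confirm clones by PCR.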